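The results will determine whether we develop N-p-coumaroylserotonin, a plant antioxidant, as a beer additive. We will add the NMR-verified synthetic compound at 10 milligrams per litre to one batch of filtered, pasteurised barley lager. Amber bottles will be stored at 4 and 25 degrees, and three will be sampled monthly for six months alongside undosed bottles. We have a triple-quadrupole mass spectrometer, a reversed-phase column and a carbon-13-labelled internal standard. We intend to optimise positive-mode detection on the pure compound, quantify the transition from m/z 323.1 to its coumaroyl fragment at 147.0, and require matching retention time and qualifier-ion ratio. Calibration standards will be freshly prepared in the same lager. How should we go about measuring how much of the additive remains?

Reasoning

Beer is a much busier sample than the pure compound used for tuning, so could something else be counted as the additive? Barley contributes phenolic amides, and a fragment at 147 is common to coumaroyl compounds. An impostor would, however, also need the right precursor mass, retention time and qualifier ratio. Any native compound meeting all those conditions would appear in the undosed bottles, which age alongside the dosed ones and so also reveal interferences that develop in storage. That seems well covered.

Could ageing change the ionisation and mimic a loss? Six months at 25 degrees will alter the lager, but a carbon-13 standard elutes with the analyte and suffers the same suppression, leaving their ratio intact. Fresh calibrants in the same lager also avoid the trap of standards decaying in step with the samples. Sensitivity is ample, since 10 milligrams per litre at 322 grams per mole is about 31 micromolar, enough for generous dilution.

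Might the compound change without the instrument noticing? Oxidation, dimerisation and hydrolysis all change its mass, so they would register correctly as loss. Conversion from trans to cis keeps the mass, but it is driven mainly by ultraviolet light, which amber glass largely blocks. The two isomers also generally separate on a reversed-phase column, so the retention requirement would distinguish them.

What if it leaves solution or is consumed? Polyphenols can bind to protein and settle, and yeast can adsorb or metabolise them. Filtration and pasteurisation leave little yeast or enzyme activity, however, and material lost to a deposit is no longer dissolved additive available to the drinker. Counting it as lost suits the development decision.

I would measure it as proposed, and I am fairly confident the numbers will be reliable. Quantify the analyte against the labelled standard using the fresh lager calibration, subtract any signal in the matching undosed bottles, and report the mean and spread of each three bottles as a percentage of the starting concentration at each temperature.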